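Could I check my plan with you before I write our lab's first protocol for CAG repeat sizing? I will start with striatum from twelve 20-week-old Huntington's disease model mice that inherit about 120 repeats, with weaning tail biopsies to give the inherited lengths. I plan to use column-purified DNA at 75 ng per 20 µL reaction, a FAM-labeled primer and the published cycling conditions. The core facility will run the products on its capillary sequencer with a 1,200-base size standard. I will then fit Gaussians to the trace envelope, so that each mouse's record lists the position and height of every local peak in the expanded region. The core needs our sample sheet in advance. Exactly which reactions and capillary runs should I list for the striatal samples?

One PCR and one injection per mouse would usually do for a modal length or an instability index. We want to record every local peak, though, so we need to ask what else could make a bump in the envelope.

Are we short of template? At about 6 pg per diploid genome, 75,000 pg divided by 6 gives 12,500 copies of a heterozygous allele. That is ample for the main peak. The longest expansions, however, are rare, spread across many lengths and amplified inefficiently, so a few molecules copied early by chance could produce a convincing local peak.

Would the tail DNA warn us? Probably not, because its molecules cluster around one length. It could give a perfect trace while the sparse end of the striatal distribution changes from tube to tube. Reinjecting a product would not help either, since it would reproduce whatever that PCR had created.

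Could sizing or stutter defeat us? The inherited tract is 120 × 3 = 360 bases, and even 250 repeats gives 250 × 3 = 750, leaving room for flanks within the standard. Stutter makes a fairly reproducible three-base ladder, which fitting the envelope accommodates. But a Gaussian will fit a chance bump as readily as a biological one, and only independent amplifications can separate them.

So we should list three separate 75 ng PCRs per striatum, unpooled and each run once, giving 12 × 3 = 36 reactions and 36 capillary runs, alongside the tails and a no-template control. We fit each trace separately and record only peaks recurring in all three within a preset tolerance, say two repeats, with heights normalized to total expanded-allele signal.

We can be confident that the major modes will reproduce. Some faint, distant peaks probably will not, though we cannot yet say how many.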